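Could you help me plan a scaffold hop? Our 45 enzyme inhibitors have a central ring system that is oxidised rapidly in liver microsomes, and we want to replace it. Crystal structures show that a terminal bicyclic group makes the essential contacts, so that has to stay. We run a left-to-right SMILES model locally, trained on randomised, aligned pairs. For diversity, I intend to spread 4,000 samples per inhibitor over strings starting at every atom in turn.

The piece you need to keep is the terminal bicycle, and most of your proposed strings would begin somewhere else. A model trained on aligned pairs seems to carry over whatever it reads early and rewrite what follows. Strings starting in the unstable centre would thus tend to preserve your liability.

1. Write a substructure query for the bicycle and match it in every inhibitor.
2. Permute the atoms repeatedly with RDKit's RenumberAtoms, exporting with canonical=False.
3. Use _smilesAtomOutputOrder to find a string that gets through the bicycle before entering the centre. Spend that inhibitor's whole budget on it. This choice matters most.
4. Preload the decoder with the bicycle's tokens, leaving its onward connection available. Include no central atoms, since those must be free to change.
5. Use multinomial sampling at temperature 1.2, dropping partial strings that cannot become valid.

The copying explanation is an inference, and the gain for your hop is uncertain. Run both plans on five inhibitors at equal budgets, and count distinct outputs that retain the bicycle with a new centre.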